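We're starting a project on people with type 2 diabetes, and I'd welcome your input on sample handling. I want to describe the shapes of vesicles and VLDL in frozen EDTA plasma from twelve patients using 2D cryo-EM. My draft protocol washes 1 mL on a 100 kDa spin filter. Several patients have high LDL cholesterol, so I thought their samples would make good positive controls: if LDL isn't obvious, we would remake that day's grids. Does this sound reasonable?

Drop that control and change the preparation. Plasma from healthy people, washed on a 100 kDa filter, gives a highly granular image with recognizable VLDL and indistinct LDL. The basis for this is a limited set of visual impressions. How LDL appears in patient plasma is unsettled, so do not assume that it will be either visible or hidden, whatever the cholesterol result. A grainy retentate grid without obvious LDL should not be remade for that reason alone.

Make size exclusion chromatography your default, since it clears the background for vesicles and VLDL in healthy plasma.

1. Centrifuge the EDTA blood twice, each time for 15 minutes at 2500 × g and 20°C, then filter the plasma at 800 nm.

2. Add 0.5 mL to a 35 nm qEVoriginal Gen 2 column running in DPBS.

3. Discard the first 2.9 mL and save four 0.4 mL fractions.

The column is meant to deplete LDL, so do not count it in these fractions. Image fraction two for all twelve patients, choosing grids by ice quality and the clarity of their vesicles and VLDL.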